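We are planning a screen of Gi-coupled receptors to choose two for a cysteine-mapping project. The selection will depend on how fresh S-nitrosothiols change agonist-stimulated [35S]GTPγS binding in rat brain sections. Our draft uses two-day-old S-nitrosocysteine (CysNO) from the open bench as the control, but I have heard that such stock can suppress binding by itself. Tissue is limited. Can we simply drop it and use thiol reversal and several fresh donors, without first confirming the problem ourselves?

Yes. CysNO left for two days at room temperature in light and air almost abolishes receptor-stimulated binding in rat brain sections, even though the donor has decayed. Nobody needs to settle the still unexplained chemistry to leave that stock out. Using it as your baseline could make an unaffected receptor look strongly enhanced and send you mapping the wrong protein.

1. Assign adjacent sections to buffer and fresh donors, with basal and agonist-stimulated conditions for every receptor.
2. Make donors immediately before use. One recipe for S-nitrosoglutathione (GSNO) is to mix 100 μl each of 100 mM sodium nitrite, 150 mM HCl and 100 mM reduced glutathione. Leave it for 10 minutes in the dark at room temperature, neutralize with 150 μl of 100 mM NaOH, and check the concentration by UV absorbance.
3. Apply 0.5 mM GSNO or 1 mM CysNO for 60 minutes during GDP loading, protected from light and without dithiothreitol.
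4. Label for 90 minutes at 20°C, with and without 1 mM dithiothreitol, including buffer-treated sections in both sets. This addition reverses the effects of both fresh donors.
5. Repeat with another fresh S-nitrosothiol, such as S-nitroso-N-acetylpenicillamine. Include 0.5 mM nitroprusside and 0.25 mM 8-bromo-cGMP, which do not reproduce the S-nitrosothiol pattern.
6. Subtract basal from stimulated binding and compare each response with its buffer counterpart. As benchmarks, fresh donor enhances muscarinic responses and reduces P2Y12 and lysophosphatidic acid responses.

A reversible change confined to S-nitrosothiols most likely reflects S-nitrosylation, though your mapping should leave room for S-thiolation. You would need to test aged stock beside buffer and equally aged thiol-free vehicle only if you wanted to bring it back as a control.

Drop it now, and choose your two receptors from those whose changes recur across fresh donors and reverse with dithiothreitol.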